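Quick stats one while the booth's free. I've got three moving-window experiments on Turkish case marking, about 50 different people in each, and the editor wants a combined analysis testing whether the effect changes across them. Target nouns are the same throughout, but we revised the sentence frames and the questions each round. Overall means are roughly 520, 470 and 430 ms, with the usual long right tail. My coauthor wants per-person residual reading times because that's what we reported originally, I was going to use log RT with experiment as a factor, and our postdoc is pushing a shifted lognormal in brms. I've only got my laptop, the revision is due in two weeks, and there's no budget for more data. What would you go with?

I'd go with your log RT mixed model, which handles the tail and proportional speed differences and runs quickly on a laptop.

- Fit condition by experiment, sum coded, with word length and trial order as covariates. Include participant and noun intercepts and condition slopes, plus intercepts for each sentence version.
- Report the interaction with confidence intervals, since 50 people per experiment gives limited power to detect changes. Any difference could reflect frames, questions or samples. Report each experiment's sentence lengths too. Longer sentences can speed up moving-window reading even on unchanged words, so if your frames grew, that may contribute to the falling means.
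- Put residual times in the supplement for continuity. They may disagree, because a constant proportional effect shrinks in milliseconds as reading speeds up.

The shifted lognormal is an optional overnight check, most useful if the log model's residuals remain badly skewed. Agree on the primary analysis before running any of them.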